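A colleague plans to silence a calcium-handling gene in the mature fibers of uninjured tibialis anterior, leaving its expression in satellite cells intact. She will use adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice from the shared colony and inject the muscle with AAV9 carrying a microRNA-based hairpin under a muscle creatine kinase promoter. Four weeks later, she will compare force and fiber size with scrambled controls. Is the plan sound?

The plan suits the question. This mouse line might suggest tail-vein RCAS, which would deserve consideration if she wanted a knockdown in satellite cells. In that setting, rejecting RCAS because it prefers dividing cells can waste a useful option, since it labels enough TVA-bearing satellite cells to score in uninjured adult tibialis anterior. Experience is mixed across labs, so that use calls for a local check that labeling is sufficient, TVA-dependent and mostly in undivided cells.

Her target, however, is the mature fiber, and satellite cells must keep the gene. Pax7-directed TVA would send RCAS into the very cells she wants to spare, while only a small percentage of fibers would become labeled. AAV9 transduces mature fibers efficiently, and her promoter favors expression in differentiated muscle.

She needs only the ordinary controls. She should match vector doses, confirm depletion in the muscle, verify that satellite cells retain expression, and measure force and fiber size blind to treatment. An RCAS pilot would add nothing, and she should proceed with AAV9 as planned.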